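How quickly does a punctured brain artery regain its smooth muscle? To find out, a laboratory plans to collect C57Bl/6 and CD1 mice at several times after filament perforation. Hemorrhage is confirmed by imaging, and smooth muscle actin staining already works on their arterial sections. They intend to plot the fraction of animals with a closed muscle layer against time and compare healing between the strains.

The natural first attempt is to section the bifurcation and score continuous muscle as healed. Yet wall that was never punctured is also continuous.

Let p be the probability that the specimen includes the wound, and h the fraction truly healed. Wounds are seen open with probability p(1 − h), so apparent healing is 1 − p(1 − h). When p is small, repair looks almost complete from the outset.

Anatomy probably sets p. The C57Bl/6 internal carotid bends abruptly just within the skull, and filaments usually seem to pierce that proximal stretch. The CD1 artery is straighter, and perhaps half of its punctures lie farther along. Unequal p can thus imitate unequal healing.

To bring p toward one, harvest from flush with the carotid canal, watching the cut, to beyond the bifurcation. Section from the proximal end and score only identified lesions. When none appears, check the stump in the bone.

The evidence is slight and does not separate strain from filament size. Map exits in fresh cadavers of both strains, leaving your filament in place, and expect variation between individuals.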